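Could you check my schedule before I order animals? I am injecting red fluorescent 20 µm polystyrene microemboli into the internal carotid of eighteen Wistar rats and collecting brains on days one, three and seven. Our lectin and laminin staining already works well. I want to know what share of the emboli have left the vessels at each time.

A hasty switch to sampling within hours would wrongly suggest that emboli never leave the vessels. Such early collection is needed for small fibrin clots, which can disappear from rat brain within a day. Your particles are polystyrene and will not dissolve, so keep days one, three and seven. Score each as within the lumen, outside the lumen but within laminin, or beyond laminin, and divide by that rat's total. Expect nearly all to be intravascular on day one, and roughly half to be leaving or outside after a week.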